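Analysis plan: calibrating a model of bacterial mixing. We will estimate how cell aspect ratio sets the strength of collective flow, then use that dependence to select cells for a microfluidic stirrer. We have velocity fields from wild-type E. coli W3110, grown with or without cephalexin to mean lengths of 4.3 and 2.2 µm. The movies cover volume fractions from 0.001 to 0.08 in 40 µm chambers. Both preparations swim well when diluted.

Calibration will wait for an aggregation check. Cephalexin elongation can strongly increase clumping through Antigen 43, so a fitted shape parameter could partly describe stickiness. Dilute swimming cannot exclude this, because adhesion requires encounters. The direction and size of the bias are not established, which rules out a numerical correction.

1. We will inspect both preparations microscopically at volume fraction 0.08 after the longest recording time.
2. If Antigen 43 causes clumping, we will record both lengths again in a Δflu strain. The untreated mutant must first match its parent in collective motion and chemotaxis, and the elongated mutant must swim normally and stay dispersed. If neither original preparation clumps, the existing movies stand.
3. We will calculate E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), where ṽ is the Fourier-transformed velocity and A is the imaged area. Collective amplitude will be E at the high-density peak position, minus its dilute value.
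4. We will fit amplitudes at matched, locally measured volume fractions.

The model must allow amplitude to fall with length, since dispersed longer cells can show weaker or equal collective motion.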